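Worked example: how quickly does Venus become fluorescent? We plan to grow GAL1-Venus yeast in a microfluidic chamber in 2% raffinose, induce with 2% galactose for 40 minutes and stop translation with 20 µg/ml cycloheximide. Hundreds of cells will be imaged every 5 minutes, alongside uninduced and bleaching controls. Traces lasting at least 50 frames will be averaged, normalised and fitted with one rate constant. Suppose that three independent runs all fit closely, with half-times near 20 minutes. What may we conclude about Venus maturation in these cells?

Once translation stops, any further rise in fluorescence should come from Venus already made, so I want to know what else could shape that rise. Raffinose leaves GAL1 unrepressed, and galactose supplies a pool of young protein. Cycloheximide needs time to arrive and may leave a little translation running on the abundant message. With ordinary perfusion, I expect arrest within a few minutes, short against a 20-minute half-time. Substantial residual synthesis would produce a continuing climb, and 50 frames cover about four hours, or twelve half-times, so a close fit with a flat plateau argues against it.

Next I consider the chamber and the light. Maturation needs oxygen, and Venus fluorescence responds somewhat to pH, which might drift in arrested cells. A perfused chamber, especially one made of gas-permeable PDMS, should stay oxygenated, and fed yeast should hold their cytosol comfortably above the pKa of Venus, roughly 6. A drift would have to be a sizeable part of the rise within the first hour to matter, which seems unlikely. The controls cover bleaching and background fluorescence from the medium and cells.

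I also wonder whether averaging misrepresents individual cells. Brightness differences alone do no harm, because exponentials sharing one rate sum to an exponential with that rate. Different rates would give a signal-weighted compromise, but a spread of roughly 20 to 30% would shift it only slightly. Large subpopulations differing severalfold would tend to spoil the fit, and I see little reason to expect them for a self-catalysed reaction in a shared environment.

I would conclude that Venus matures in these yeast with an apparent half-time of about 20 minutes, a rate constant of about 0.035 per minute, at this temperature and in this medium. That describes the dominant slow step across the population, without implying that maturation has only one chemical step or that every cell is identical.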